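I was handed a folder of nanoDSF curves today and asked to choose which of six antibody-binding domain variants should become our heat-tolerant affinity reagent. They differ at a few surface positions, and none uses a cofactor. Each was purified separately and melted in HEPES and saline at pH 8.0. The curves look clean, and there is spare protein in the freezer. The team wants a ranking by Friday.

Each curve comes from a protein unfolding together with whatever it collected during purification. That can include stray zinc or nickel, which raises Tm if it binds the folded surface. Separate preparations and different surface residues could mean different metal loads, so by sorting these midpoints I might simply pick the best metal scavenger. I cannot tell from the curves whether that has happened.

I need comparable baselines first. I will split all six stocks and leave half of each untreated. The other halves and the buffer will each get an hour of gentle mixing with washed, pH-equilibrated Chelex at about 50 mg per mL. After removing the resin and transferring to metal-free tubes, I will recheck pH, match concentrations and melt everything in triplicate on one ramp.

For each variant I will calculate Tm(untreated) − Tm(treated). Where that clearly exceeds scatter, I want 1 mM EDTA to agree, a second treatment to change nothing, and one equivalent of the suspected metal to raise Tm again. Otherwise I could be looking at damage.

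I will rank on the treated values. If neither resin nor EDTA moves anything, the original order stands.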